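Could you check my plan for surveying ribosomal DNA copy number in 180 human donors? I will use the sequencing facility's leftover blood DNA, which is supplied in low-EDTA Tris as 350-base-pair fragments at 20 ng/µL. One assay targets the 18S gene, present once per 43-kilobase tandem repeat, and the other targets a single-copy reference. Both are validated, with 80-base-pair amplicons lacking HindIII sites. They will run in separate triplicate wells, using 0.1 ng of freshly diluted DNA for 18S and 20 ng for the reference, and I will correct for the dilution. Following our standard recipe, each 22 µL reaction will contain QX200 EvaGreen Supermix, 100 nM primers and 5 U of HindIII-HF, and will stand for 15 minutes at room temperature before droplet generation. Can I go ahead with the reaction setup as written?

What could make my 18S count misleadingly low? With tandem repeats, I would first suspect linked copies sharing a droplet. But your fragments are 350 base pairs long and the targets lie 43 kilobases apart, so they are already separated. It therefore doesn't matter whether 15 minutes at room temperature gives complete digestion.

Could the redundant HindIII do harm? It has no site in either amplicon, so both targets survive whether it cuts well or hardly at all.

Could the fragmentation skew my ratio? Breaks will interrupt roughly 80/350, or 23%, of targets, but the amplicons are equally long and come from the same sample, so that loss should largely cancel.

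Will both assays be in range? At 3.3 pg per haploid genome, the reference well holds 20,000/3.3 × 0.77, or about 4,700 intact targets. Assuming 200 repeats per haploid genome, the 18S well holds 100/3.3 × 200 × 0.77, also about 4,700. With 0.85 nL droplets, I get 4,700 × 0.85/22,000, or 0.18 copies per droplet, which leaves room for severalfold differences between donors.

What about using separate wells? Both inputs come from one stock, so error in its stated concentration cancels, and fresh dilution limits losses to plastic. That leaves ordinary pipetting error, which gives me no reason to alter the recipe.

Yes, I am confident you can go ahead as written. For an autosomal reference, multiply the 18S-to-reference concentration ratio by 20/0.1 = 200, then by two, to obtain copies per diploid genome.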